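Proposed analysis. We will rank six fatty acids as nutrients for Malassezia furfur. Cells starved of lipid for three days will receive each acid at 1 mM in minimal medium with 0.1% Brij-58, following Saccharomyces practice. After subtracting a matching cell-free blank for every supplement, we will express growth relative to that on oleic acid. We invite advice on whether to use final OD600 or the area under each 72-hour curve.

Review. Cloudiness from poorly soluble acids is the obvious objection, but the matched blanks provide for it. I am more concerned that the samples and their reference all share one solubiliser, adopted from a different yeast. A shared ingredient is easily assumed to cancel out, yet if cells cannot grow with it, there is no signal left to normalise.

Here even the oleic acid reference would be near zero. Either metric would divide noise by noise, and the resulting order might be published as chain preference.

Brij-58 works for Saccharomyces synthase mutants, but gives no growth of starved M. furfur with 1 mM oleic or palmitic acid. Why is unknown, and the weak growth in older protocols may have come from carried-over lipid. The proposal should specify 1% Tergitol NP-40, which allows efficient growth on both acids and none alone. Prepare warmed, filtered tenfold stocks containing 10 mM acid in 10% Tergitol. I would then use curve area, which reflects lag and rate as well as yield, provided that Tergitol-only wells stay clear and oleic and palmitic acids give strong, comparable growth.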